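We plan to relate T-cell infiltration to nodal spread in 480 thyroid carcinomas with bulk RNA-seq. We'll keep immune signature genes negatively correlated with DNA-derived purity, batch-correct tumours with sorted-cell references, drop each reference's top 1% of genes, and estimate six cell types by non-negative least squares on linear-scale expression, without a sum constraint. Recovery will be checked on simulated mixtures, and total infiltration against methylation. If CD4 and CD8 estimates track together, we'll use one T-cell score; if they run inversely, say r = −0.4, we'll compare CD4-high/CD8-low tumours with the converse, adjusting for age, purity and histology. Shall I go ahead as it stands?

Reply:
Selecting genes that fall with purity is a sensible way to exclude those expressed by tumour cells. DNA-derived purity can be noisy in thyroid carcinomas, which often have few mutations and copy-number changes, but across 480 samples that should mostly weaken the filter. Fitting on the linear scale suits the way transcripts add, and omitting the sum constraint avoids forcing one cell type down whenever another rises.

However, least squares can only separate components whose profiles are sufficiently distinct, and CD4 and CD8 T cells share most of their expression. Their split therefore rests on whichever genes weigh most in the fit, which under linear-scale squared error tend to be those with the largest values. Does dropping each reference's top 1% remove them? It does only if they are high in the references. A gene expressed moderately there and hugely in some tumours remains, raising the subset that matches it better at the other's expense. Your contrasting groups could then reflect a few transcripts. Methylation checks only the total, and clean simulated mixtures lack these outliers, so both could pass.

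How often this happens is beyond deduction. The experimental evidence, still thin, shows it occurring occasionally, including in thyroid carcinoma, and suggests r ≤ −0.3 as a rough warning.

Change the inverse branch before proceeding. At that threshold, pool every tumour's top-expressed signature gene, remove them all from both matrices and refit, continuing until r is above −0.3. Carry the refitted estimates forward, provided genes distinguishing CD4 from CD8 remain, and otherwise combine the two. Don't interpret the final correlation, since your stopping rule chose it.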